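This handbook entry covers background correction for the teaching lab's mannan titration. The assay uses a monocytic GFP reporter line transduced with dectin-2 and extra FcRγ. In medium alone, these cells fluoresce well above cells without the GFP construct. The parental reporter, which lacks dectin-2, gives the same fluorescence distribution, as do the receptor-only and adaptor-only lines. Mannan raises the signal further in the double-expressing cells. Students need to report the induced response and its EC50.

A baseline that appears when a lectin is paired with extra adaptor suggests recognition of the culture's own glycans, and calls for prolonged culture with competing and control sugars. Here, the parental cells are equally bright without the receptor. The background belongs to the underlying reporter line, so ordinary correction is appropriate and sugar competition is unnecessary.

1. Include medium-only wells on every plate, because basal reporter output can vary between days.
2. Acquire live, single cells at fixed instrument settings, so that debris, doublets and gain changes do not distort comparisons.
3. Subtract each line's medium-only mean from its treated means. This gives the fluorescence induced by adding mannan.
4. Run the parental line through the same dilutions, since a response there would reveal stimulation that does not require dectin-2.
5. Fit a four-parameter logistic curve to a series that reaches saturation, because EC50 is poorly constrained without both plateaus.
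6. Report EC50, response amplitude and variation between replicates. Include the uncorrected baseline so that readers can see how much was subtracted.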